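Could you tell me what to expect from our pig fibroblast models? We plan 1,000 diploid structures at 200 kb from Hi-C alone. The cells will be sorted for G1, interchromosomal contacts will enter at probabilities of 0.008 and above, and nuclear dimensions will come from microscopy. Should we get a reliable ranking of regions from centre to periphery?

Most people would worry about replicated and mitotic chromosomes blurring the map, but your G1 sort covers that. I'm more concerned by the fixed pass mark. When genuine observations share the property that a filter penalises, they all fail together. In clone tracking by sequencing, a strict identity filter can erase an entire dominant clone, possibly because its reads all share a difference from the reference.

Your excluded group is the infrequent contacts between chromosomes, which are numerous enough to determine where chromosomes sit. In human simulations, stopping at 0.008 gives incorrect radial profiles. Pig probably behaves likewise, so you could call the wrong regions peripheral while satisfying nearly every restraint.

Lower the interchromosomal cutoff to about 0.002, setting it separately from the intrachromosomal one. A contact shouldn't go merely because only two of your structures will carry it. Confirm the value by simulating contacts from one pig population and rebuilding it three times at each of several cutoffs. An adequate setting should give back the radial profiles that you began with.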